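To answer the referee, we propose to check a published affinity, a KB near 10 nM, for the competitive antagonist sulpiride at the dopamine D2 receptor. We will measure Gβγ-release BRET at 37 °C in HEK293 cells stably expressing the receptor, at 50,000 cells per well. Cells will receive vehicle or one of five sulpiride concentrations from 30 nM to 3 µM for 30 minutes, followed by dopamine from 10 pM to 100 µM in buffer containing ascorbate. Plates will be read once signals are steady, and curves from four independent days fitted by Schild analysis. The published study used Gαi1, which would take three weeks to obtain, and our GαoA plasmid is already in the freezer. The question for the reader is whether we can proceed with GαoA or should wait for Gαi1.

Sulpiride binds the extracellularly accessible pocket of D2, where it competes with dopamine whichever G protein waits on the other side of the membrane. Changing the Gα subunit can alter dopamine potency and receptor reserve, but Schild analysis compares equal responses within one system, so those factors cancel. D2 also couples efficiently to GαoA, making a weak signal unlikely.

That cancellation could be imperfect if GαoA held many receptors in an active state, since sulpiride has inverse agonist activity. In intact cells, however, abundant GTP keeps complexes of receptor and G protein short lived, and a large affinity change is unlikely. Sulpiride binding is sensitive to sodium, but that dependence is the same for either subunit and is satisfied by ordinary physiological buffer.

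Dopamine arriving after the preincubation meets receptors already occupied by antagonist, so an early reading could falsely suggest insurmountable blockade. Sulpiride dissociates reasonably quickly at 37 °C, though, and plates are read at steady signal, while ascorbate protects dopamine during the wait. Depletion of sulpiride by 50,000 cells should be minor at 30 nM and above with typical expression and well volumes.

The remaining issue is range. If the published value holds, 3 µM sulpiride will shift the curve about 300-fold. An assumed dopamine EC50 of 10 nM would move to about 3 µM, comfortably below the 100 µM maximum. Even if sulpiride proved several times more potent, the lower concentrations would still give complete curves. The typically high potency of dopamine through GαoA helps here.

The experiment should proceed now with GαoA as designed. Confidence is high that it will provide a valid test of the published KB, and waiting three weeks for Gαi1 is unnecessary.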